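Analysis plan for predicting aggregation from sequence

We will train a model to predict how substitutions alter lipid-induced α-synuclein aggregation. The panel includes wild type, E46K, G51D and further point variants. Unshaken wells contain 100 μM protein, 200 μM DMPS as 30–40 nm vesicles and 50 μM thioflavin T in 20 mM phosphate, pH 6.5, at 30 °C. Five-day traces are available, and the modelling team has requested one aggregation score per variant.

The existing traces will supply initial rates only. Slow variants can spend 200–300 h at baseline or on intermediate steps before overtaking wild type by a factor of 50 or more. A day-five score would teach the model that some of the eventually brightest variants barely aggregate. Training labels will therefore come from new runs.

Duration is the first priority. Every variant will be recorded for no less than 400 h of a 600 h program, at 20-minute intervals, in foil-sealed nonbinding plates containing 0.01% sodium azide. Gain will be held constant, with the wild-type plateau under 1% of the detector's range, so that saturation cannot pass for completion.

Structure will be tracked in parallel, since fibrils can broaden and acquire β-sheet with no change in fluorescence. We will take an initial circular dichroism spectrum and sacrifice spare wells for spectra and electron microscopy at 200, 400 and 600 h.

Readings may end after 400 h only once all variants have risen and levelled. For each well, the highest minus the lowest 12 h median in the preceding 100 h must be below 5% of its total rise. A new rise resets this window. The criterion is a working convention and has not been validated. Wells unresolved at 600 h will be followed further or coded as still rising or not detected, never as zero.

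Individual traces will be inspected on logarithmic axes. The single score will be replaced by the midpoint and height of each transition, plus ranks at 100, 200 and 400 h. Late transitions will enter the training set after confirmation by independent preparations, increased β-sheet signal near 218 nm and visible fibrils. Close ranks will require replication, and any yield label will come from residual soluble protein.

The schedule reflects one laboratory's observations, and even 600 h does not establish completion. Any change of lipid, ratio, temperature, shaking or seeding will require its own long pilot. We will draw no conclusions about disease from the late fibrils.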